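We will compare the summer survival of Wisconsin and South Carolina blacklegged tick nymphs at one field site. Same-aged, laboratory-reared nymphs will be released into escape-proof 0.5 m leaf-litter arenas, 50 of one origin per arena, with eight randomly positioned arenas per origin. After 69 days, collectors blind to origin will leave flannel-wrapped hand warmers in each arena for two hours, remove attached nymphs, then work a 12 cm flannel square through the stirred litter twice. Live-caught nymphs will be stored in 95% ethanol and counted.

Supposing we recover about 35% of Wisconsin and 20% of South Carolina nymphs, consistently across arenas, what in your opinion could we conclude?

I start with what a nymph must do to be counted. It has to survive 69 days, then approach or contact the flannel and hold on. Recovery is therefore survival multiplied by catchability, and I need catchability to be similar for the two origins. The ethanol acts only after capture, so it cannot distort that comparison.

The warmer and the flannel do more than collect ticks, though. They select for those willing to respond to a host-like object. Northern and southern blacklegged nymphs differ in exactly this area, even when laboratory-reared. Northern nymphs emerge and quest more readily, whereas southern ones tend to stay down in the litter and feed heavily on lizards. I would expect a warm cloth to catch a larger share of living Wisconsin nymphs. Stirring the litter helps reach hidden ticks, but two passes with a small square still depend on contact and clinging, and will miss those in the duff or soil.

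How large would the bias need to be? Since 20 divided by 35 is about 0.57, southern nymphs need only be a little over half as catchable. If half of each group survived, capture rates of 70% and 40% would give exactly these results. That seems quite plausible given their behaviour. Blinding and random placement would not remove it, and it would repeat consistently across arenas.

I would conclude that Wisconsin nymphs were recovered about 1.75 times as often, and that survival was at least about 35% and 20%, respectively. I could not conclude that Wisconsin nymphs survived better, since equal or even higher southern survival fits too. To separate these, I would follow the collection with exhaustive sorting or Berlese extraction of litter and topsoil, checking its efficiency by recovering known numbers of each origin shortly after release into spare arenas.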